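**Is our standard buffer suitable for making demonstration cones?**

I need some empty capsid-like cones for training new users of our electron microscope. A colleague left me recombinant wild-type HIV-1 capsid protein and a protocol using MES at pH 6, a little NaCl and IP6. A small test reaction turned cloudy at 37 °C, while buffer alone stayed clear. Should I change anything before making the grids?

**Best answer:** Most people would start with NaCl, IP6 and pH 6, and you should too.

That recipe causes trouble with HIV-2 capsid protein, which can remain soluble even in 3 M NaCl with IP6. It assembles within minutes in 1 M glutamate, and calls for pH 7.0 because acid gives it mostly spheres. Your protein comes from HIV-1, which needs no glutamate and makes cones under your existing conditions. Switching salts could also alter the shapes you want to show.

Repeat the reaction as written. Let 3.5 µL of the unspun suspension sit on a grid for 90 seconds, and use 2% uranyl acetate for both washing and staining. Centrifuge what is left for ten minutes at 16,000 × g, and check on a gel that protein has moved into the pellet.

Reports on capsid assembly conditions are mixed across labs, and cloudiness can also mean aggregation. Before the training session, inspect at least 50 particles over several grid squares to confirm that your batch contains cones.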